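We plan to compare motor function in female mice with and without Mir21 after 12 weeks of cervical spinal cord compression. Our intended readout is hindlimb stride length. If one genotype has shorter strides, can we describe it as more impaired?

You need a performance test first. In that model, female Mir21 knockouts take shorter strides than wild types but swim faster and stay on a rotating rod longer, so gait alone reverses the ranking. Guarding against pain is only a possible reason.

At the endpoint, measure speed during continuous swims at 25–30°C, excluding wall contact. Count paw withdrawals to a 0.4 g filament to assess sensitivity. Include sham-operated mice of both genotypes to reveal baseline differences, and match walking speeds when comparing strides. If gait and swimming disagree, report each on its own.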